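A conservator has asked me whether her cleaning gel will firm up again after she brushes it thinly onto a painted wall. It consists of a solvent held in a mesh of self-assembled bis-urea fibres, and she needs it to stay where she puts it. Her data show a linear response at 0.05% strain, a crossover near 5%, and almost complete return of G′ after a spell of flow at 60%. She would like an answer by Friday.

Brushing goes far beyond 60%. Her gel flowed, but its fibres may have stayed largely intact, and harsher shear could leave it barely able to heal.

I will record a baseline, then apply 100% through 700% in hundreds, each for 3 minutes with 30 minutes at 0.05% afterwards. I will express each recovered G′ as a percentage of that first baseline. Fresh samples at both extremes will separate out history, and rough plates will check slip. Although 700% is only a rough guide, that result will weigh most in my advice.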